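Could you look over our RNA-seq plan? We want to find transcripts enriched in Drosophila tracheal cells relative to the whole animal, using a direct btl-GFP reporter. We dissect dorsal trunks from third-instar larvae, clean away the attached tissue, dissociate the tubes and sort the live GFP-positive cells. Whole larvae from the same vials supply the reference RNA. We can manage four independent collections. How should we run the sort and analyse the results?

Keep your cleaned dorsal trunks as the input, and sort on btl-GFP as planned. The dissection establishes which tissue you are profiling.

This reporter causes trouble when whole embryos are dissociated. There it labels amnioserosa, lateral ectoderm and endoderm as well as trachea and midline, and the sorter collects them together. Your suspension comes from isolated larval tubes, so those tissues never reach the instrument. You need no replacement enhancer, second label or midline subtraction.

1. Stage the larvae consistently, and take the reference animals at the time of each dissection. Treat each independent collection as one replicate.

2. Dissociate gently, keep the digestion time constant, and hold the cells on ice afterwards. Filter out cuticle fragments with a mesh that lets large cells through.

3. Set the GFP threshold using trunks from nonfluorescent larvae. Exclude debris, doublets and cells that take up a viability dye. Use a wide nozzle and low pressure, because larval tracheal cells are large.

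4. Inspect a small sorted aliquot for intact green cells, and collect the rest into lysis buffer.

5. Extract RNA and check its integrity. Prepare sorted and reference libraries together, with the same input amount and amplification protocol.

6. Analyse the counts with a standard differential expression package, including collection and sample type in the model. Report log2(sorted/whole larva) from normalised expression, with adjusted P values.

7. Confirm that replicates cluster together, that known tracheal transcripts are enriched, and that muscle and fat body transcripts are depleted. Interpret stress genes cautiously, since only the sorted material underwent digestion.

You can describe the result as a profile of third-instar dorsal trunk cells. Enriched genes may also be expressed in other organs, and finer branches may differ, so follow up your favourite candidates with the usual stains.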